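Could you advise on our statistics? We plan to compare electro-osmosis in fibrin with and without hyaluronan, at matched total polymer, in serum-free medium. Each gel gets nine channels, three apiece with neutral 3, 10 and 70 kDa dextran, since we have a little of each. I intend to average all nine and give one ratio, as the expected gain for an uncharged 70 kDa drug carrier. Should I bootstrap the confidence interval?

Before choosing an interval, look at what you are calling replicates. Pooling different probes assumes that they all report one underlying speed. Where a matrix discriminates among them, the mean depends on the mixture you happened to use, and real differences get counted as noise.

Two-thirds of your channels use tracers well below the carrier's size. If hyaluronan helps large molecules most, pooling will dilute the very gain you want. That is conjecture for fibrin, but dilute gelatin shows it is possible. There, mobility can drop with dextran size in the plain gel and rise with size once polyacrylate is included, stretching a roughly fourfold difference to twelvefold. The cause is unsettled and other groups' results are mixed.

Happily, your layout lets you check. Convert each channel to a mobility, correcting for field-off spreading and that gel's measured field. Fit log mobility against gel, size and their interaction, leaving the slopes free to have opposite signs. Report three ratios, each with its own interval. Use the 70 kDa ratio for the carrier, and if its interval is too wide, add channels at that size.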